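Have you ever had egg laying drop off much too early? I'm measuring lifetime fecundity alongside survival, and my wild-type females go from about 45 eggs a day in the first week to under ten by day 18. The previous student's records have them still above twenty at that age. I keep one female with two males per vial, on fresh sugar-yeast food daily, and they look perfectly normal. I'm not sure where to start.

I'd start with the yeast. A peak of 45 eggs a day says your females begin healthy, and an early fade in normal-looking flies most often means they're short of protein. Check whether the previous student added live yeast or used a different type or concentration, as those details often go unrecorded.

These are the causes I'd consider, in order:

- The diet may be too lean. A common recipe has 100 g of brewer's yeast and 50 g of sucrose per litre, and much more sugar suppresses laying. Dry surfaces also put females off, so use food under two weeks old, warmed to room temperature.
- Two males may be wearing her out through constant courtship and mating. Try one male, or add males for just one or two days a week.
- She may be running out of sperm if the males are ageing or aren't replaced when they die. Swap in males aged three to seven days each week.
- The incubator may be warm or dry. Put a logger on your shelf and aim for 25°C and about 60% humidity.

The quickest test uses the females you already have. Split some between a dab of live yeast paste, young males and no change, ideally ten or more each, and count for four days. A rebound with yeast points to diet, and one with new males points to mating. Keep the vacated vials for a further 48 hours too, because many unhatched eggs would support sperm shortage. Leave the treated females out of your main survival analysis from that day.

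If neither helps, run a fresh cohort comparing continuous and weekly males, with and without live yeast, at about 15 females per group and controlled larval density. If all of those fade early, suspect inbreeding or infection, and compare a fresh copy of the stock with one raised from bleached eggs. Settle the regime before your main experiment, since both yeast and mating also change lifespan.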